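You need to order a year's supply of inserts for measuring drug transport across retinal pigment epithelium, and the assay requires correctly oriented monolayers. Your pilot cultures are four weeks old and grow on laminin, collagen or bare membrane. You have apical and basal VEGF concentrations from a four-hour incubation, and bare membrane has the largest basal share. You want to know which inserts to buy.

These concentrations reflect what the cells released, minus whatever was retained or cleared before sampling. A coating might hold back basal VEGF, and four hours might miss slow apical clearance. Neither cause is established, but short incubations can make polarized cells on coatings look unpolarized or inverted. Ordering now could commit your transport work to the wrong surface.

First, fix pilot membranes of matching age and serum content, cryoprotect them in sucrose, and prepare 10 µm frozen cross-sections. Stain nuclei and the basolateral protein bestrophin-1, then image at roughly 63×. Calculate the protein's total fluorescence per unit of signal area for each side, and divide basolateral by apical. A result exceeding one indicates the orientation your assay needs.

Buy the surface with the highest average across donors, provided it also supports continuous junctions, circumferential actin and few mesenchymal cells. If donor scatter covers the differences, let resistance, morphology and the proportion of usable cultures decide. A volume-corrected, 24-hour VEGF collection can support the purchase, but should not reverse it alone.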